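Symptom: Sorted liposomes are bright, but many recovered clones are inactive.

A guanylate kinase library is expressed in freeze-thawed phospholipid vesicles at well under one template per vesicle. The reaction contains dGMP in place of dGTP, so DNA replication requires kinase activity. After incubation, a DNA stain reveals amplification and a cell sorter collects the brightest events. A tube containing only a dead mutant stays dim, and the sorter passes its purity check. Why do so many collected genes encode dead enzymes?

Such events can arise when nucleotides escape from productive vesicles, despite their charge, and support replication in their neighbors. Dead genes then become truly bright. Single occupancy cannot prevent this, and the dead-only tube misses it because it contains no producers.

Rebuild the membrane with cholesterol, which tightens lipid packing. Start with DOPC/DOPE/DOPG/cardiolipin/cholesterol at 35/25.2/8.4/1.4/30 mol%.

Before sorting again, encapsulate active and dead templates separately. Incubate each alone and in a 1:1 mixture made after the final thaw, with DNase outside. Use template-specific qPCR to calculate amplification as A = E^(Ct_start − Ct_end), where E is the amplification factor per cycle. If the dead gene amplifies more in the mixture than alone, its neighbors are feeding it.

Replicate this with both the old and new membranes, and keep whichever gives the highest A_active/A_dead in the mixture with enough active DNA to recover. The evidence for 30% is limited, and suppression is usually incomplete. If feeding stays high, try diluting or sequestering the escaped product, then repeat the test.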